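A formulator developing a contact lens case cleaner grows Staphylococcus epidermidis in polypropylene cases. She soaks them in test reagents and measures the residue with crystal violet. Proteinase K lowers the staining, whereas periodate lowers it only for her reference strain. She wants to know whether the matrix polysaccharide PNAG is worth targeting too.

Staining falls when a reagent breaks enough supporting material to release cells. Periodate can oxidize PNAG without severing it, which probably explains why some PNAG-dependent films stay while a reference detaches. Unchanged staining therefore cannot exclude PNAG. Neither can protease sensitivity, since both polymers may be essential.

It follows that she must cut PNAG directly, using dispersin B (20 µg/ml, 30°C, 30 minutes). If removal, 100 × (1 − treated/buffer) after blank subtraction, exceeds replicate noise, both are targets. Periodate resistance appears in only some labs, so she should compare both reagents herself.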